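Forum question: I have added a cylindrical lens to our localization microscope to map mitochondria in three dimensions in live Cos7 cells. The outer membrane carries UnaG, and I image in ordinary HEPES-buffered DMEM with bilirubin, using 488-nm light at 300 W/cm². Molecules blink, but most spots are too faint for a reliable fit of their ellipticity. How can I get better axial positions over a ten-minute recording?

Best answer: Remove the oxygen, even though the cells are alive. UnaG switches off through bilirubin photo-oxidation, so scavenging slows this about fivefold and yields more photons per spot. Fresh bilirubin keeps it blinking.

Use phenol-red-free, high-glucose DMEM with 75 mM HEPES (pH 8) and 2% w/v glucose. Just before recording, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin. This also protects cells from the laser, so expect survival for hours. That evidence covers only Cos7 under epi-illumination, so check intracellular movement and viability afterwards.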